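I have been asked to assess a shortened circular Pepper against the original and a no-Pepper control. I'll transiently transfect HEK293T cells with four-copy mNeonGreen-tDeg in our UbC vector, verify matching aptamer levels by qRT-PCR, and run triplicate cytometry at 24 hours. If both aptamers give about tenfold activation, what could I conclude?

Unequal RNA abundance would be the first objection, but the qRT-PCR addresses it. I also notice that I'd be calling two variants equivalent using an introduced protein, and overproduction can conceal defects. That is possibly why some impaired forms of the plant receptor RPS4 still trigger cell death when overexpressed whole.

For that to mislead me, reporter would have to pile up without Pepper and crowd the readings together. This happens with EFS, which apparently makes tDeg protein faster than these cells remove it, leaving bright controls and about twofold activation.

My vector uses UbC, however. With this reporter, cell line and readout time, it sits inside the expression window, giving nearly dark controls and about tenfold activation, better than the weaker miniCMV's sixfold. I'll run the plan unchanged and divide each mean by the no-Pepper mean. Matching ratios would mean that the shortened aptamer activates about as well as the original under these conditions.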